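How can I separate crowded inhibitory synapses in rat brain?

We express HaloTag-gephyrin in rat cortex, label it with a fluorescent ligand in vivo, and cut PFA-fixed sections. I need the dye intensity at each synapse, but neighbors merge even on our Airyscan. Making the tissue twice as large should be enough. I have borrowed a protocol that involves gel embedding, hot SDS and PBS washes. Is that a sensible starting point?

Best answer: Drop the SDS and swell the gel in pure water. Your dye stays in place only while its protein does, so denaturation can wash signal away. Intact sections in the following gel stop at about twofold in water, and PBS would just cost you resolution.

Anchor for 1 hour in PBS with 0.033 mg/ml acryloyl-X. Shake on ice for 30 minutes in PBS containing 2.7 M acrylamide, 0.2 M sodium acrylate, 0.2 mg/ml bis-acrylamide, 2 mg/ml each of APS and TEMED, and 20 µg/ml 4-hydroxy-TEMPO. Polymerize in a chamber for 1 hour at 37°C, trim, and go straight into three 1-hour water washes.

Keep those amounts together. Labs have had mixed results, and unsoftened brain can crack in water with other recipes. This one comes from mouse work, so try a single rat section first. Measure landmark spacing before and after, look for cracks or warping, and compare background-subtracted fluorescence summed over matching regions. Dimmer voxels alone are no cause for alarm, because the dye now occupies about eight times the volume.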